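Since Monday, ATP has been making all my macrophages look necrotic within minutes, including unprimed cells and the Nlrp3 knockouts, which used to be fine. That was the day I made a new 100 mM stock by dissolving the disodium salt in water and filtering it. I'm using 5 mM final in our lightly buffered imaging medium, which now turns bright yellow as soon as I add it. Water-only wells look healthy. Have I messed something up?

Your new stock almost certainly needs neutralizing, which is an easy fix. Disodium ATP at 100 mM in water sits at around pH 3, and 5 mM is enough to overwhelm a lightly buffered medium. The instant yellow is phenol red reporting that drop. Acid injury explains why neither priming nor NLRP3 matters, and why the water-only wells are fine. To confirm it, add the usual proportion of stock to a few milliliters of cell-free medium and measure the pH.

I'd make a fresh batch. For 10 mL of 100 mM, dissolve 551 mg of anhydrous disodium ATP, adjusting for your lot's water content, in about 7 mL of cold water. Bring it to pH 7.2 to 7.4 with 1 M NaOH. Expect to need roughly 1.5 to 2 mL, and go dropwise near the end. Make it up to 10 mL, filter it and freeze single-use aliquots at -20 °C. A purchased, pH-adjusted solution works just as well.

Before using cells, check that 5 mM leaves your medium near pH 7.4. Adding 10 to 25 mM HEPES helps, particularly if you image without CO2, but you still need to neutralize the stock. It also helps to dilute the ATP to 10 mM in warm medium and add an equal volume to each well, so no cells meet a concentrated bolus.

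Then run a small plate of primed wild-type, unprimed wild-type and primed Nlrp3 knockout cells. The primed wild types should balloon and take up PI over about 15 to 60 minutes, while the others stay largely PI negative. Some rounding and blebbing in all three is normal, because P2X7 responds regardless of NLRP3. If the controls still die at neutral pH, recheck the stock concentration and titrate from 1 to 5 mM.

Plan to repeat the ATP experiments done since Monday, including any cytokine measurements, as you can't separate the acid damage from the real response.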